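When modeling a tissue's osmotic disturbance in cultured cells, it is natural to borrow a standard stress dose of 0.2 M sorbitol or more and expect milder stress to move YAP the same way, only less. Sorbitol at 0.4 M does raise inhibitory YAP phosphorylation in HEK293T cells. However, 0.1 M for 20 minutes lowers YAP and TAZ phosphorylation in HeLa cells and raises target gene expression in HEK293T cells. The mild dose matches the mouse colon after dextran sulfate sodium injury, where the osmolality of the contents rises by the equivalent of about 0.1 M sorbitol early in regeneration and later returns to baseline.

The mild response requires the kinase OXSR1, and the fall in phosphorylation persists after NLK knockdown. In SW480 cells, 0.1 M sorbitol for one hour raises active RhoB and F-actin through OXSR1. Overexpressed OXSR1 lowers LATS and YAP phosphorylation through Rho and F-actin.

Stress intensity may explain the opposite phosphorylation responses, although the cells' basal phosphorylation, which varies with serum and density, could set the direction instead. Standard doses may also lower YAP phosphorylation in serum-starved cells, though this is less certain. A dose-dependent reversal within one line isn't established, and neither is a threshold at 0.2 M. Don't assume that the mild response extends to primary epithelium, organoids, other solutes or longer exposures. YAP induction in the regenerating mouse colon requires OXSR1, but osmolality isn't established as its trigger.

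1. Match the dose to the tissue. Added sorbitol in mM approximately equals injured minus uninjured osmolality in mOsm/kg. For the regenerating mouse colon, this gives a final concentration of about 0.1 M, and a 20-minute exposure works in HeLa and HEK293T cells.

2. Results differ between labs, so check the direction in your own cells. Compare 0, 0.1, 0.2 and 0.4 M for 20 minutes in one line at the same density and serum level, and blot phospho-S127 against total YAP.

3. Measure target transcripts such as CTGF or CYR61 before calling YAP activated or inhibited. YAP can enter the nucleus at standard doses despite raised phosphorylation.

Standard doses remain appropriate for studying severe osmotic stress. To model a mild rise like the regenerating colon's, use the tissue-matched dose, and don't substitute a higher one on the assumption that it gives a stronger version of the same response.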